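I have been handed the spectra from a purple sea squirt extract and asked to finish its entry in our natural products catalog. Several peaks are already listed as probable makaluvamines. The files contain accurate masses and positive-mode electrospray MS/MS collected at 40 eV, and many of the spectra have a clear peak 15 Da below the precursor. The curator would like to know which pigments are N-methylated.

I should base each call on the precursor formula and core fragments, looking for an extra CH₂ (14.0157 Da) in both, or on an N-methyl reference match. For makaluvamines, that means a protonated core at m/z 202.0975 instead of 188.0818. Those peaks 15 Da down cannot decide it, since even methyl-free makaluvamine I sheds •CH₃ and CH₄, apparently as its core rearranges. Anything supported only by those losses stays unassigned. The approach is unvalidated, so I will try it on methylated and methyl-free standards and mark my entries as putative.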